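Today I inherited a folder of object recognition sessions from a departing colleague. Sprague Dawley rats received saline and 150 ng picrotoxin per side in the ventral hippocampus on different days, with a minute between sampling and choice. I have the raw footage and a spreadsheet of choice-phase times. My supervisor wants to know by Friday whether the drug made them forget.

The spreadsheet can't answer that. Most rats can show seizure-related behaviour at this "subconvulsive" dose without added stress, and sampling can fall. Even 100 ng isn't reliably clean. I'll score shakes, twitches and convulsions, check whether lost preference follows them, and compare sample exploration against saline. If either problem appears, I'll report confounded novelty preference.

Nor will I call the task hippocampus-independent, as dorsal silencing can impair it at one minute. I'll propose counterbalanced muscimol sessions. The picture varies from lab to lab, so our own animals must settle both questions.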